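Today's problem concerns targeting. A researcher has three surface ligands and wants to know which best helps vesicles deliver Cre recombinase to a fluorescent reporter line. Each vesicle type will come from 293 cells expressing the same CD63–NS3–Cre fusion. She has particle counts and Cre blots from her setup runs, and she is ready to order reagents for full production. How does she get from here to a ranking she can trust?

The usual approach is to block the protease with asunaprevir during production, wash, and warm the vesicles to release Cre. Its flaw is that the release never appreciably happens, even over 72 hours. She would be ranking ligands on vesicles whose cargo is still tied to the membrane, and all three might look useless.

So she should produce without the drug. Cutting seems slow enough for some intact fusion to reach budding vesicles and come apart there. She harvests at 48 hours, purifies cold, and regards cleavage as finished.

Next she blots each preparation beside a small inhibited sample, which identifies the fusion. She calculates free signal over free plus fusion, checks that free Cre survives proteinase K unless detergent is added, and compares free Cre per particle. Only then does she dose the reporters, matching free Cre across ligands. She may also need an endosomal escape enhancer, such as roughly 50 µM chloroquine, titrated for toxicity.

Remember that the loading evidence is thin and sets no passing score. Her own blots must confirm it.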